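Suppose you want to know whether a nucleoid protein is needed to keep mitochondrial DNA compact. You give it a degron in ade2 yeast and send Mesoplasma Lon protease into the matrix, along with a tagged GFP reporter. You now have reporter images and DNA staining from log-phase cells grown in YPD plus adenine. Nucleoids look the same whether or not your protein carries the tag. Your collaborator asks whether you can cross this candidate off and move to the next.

You can't, because the protein was probably still there. Look at the reporter first. In these cells, detectable degradation waits until adenine becomes scarce and growth slows, even when the protease is expressed constitutively. You harvested cells that had plenty.

So repeat the experiment with a shift. Grow them in synthetic medium with 50 mg/L adenine to an OD600 of 1.2 to 1.5. Save a sample, wash the rest, and resuspend at about OD 3 with 1% glucose and no more than 2 mg/L adenine. Around four hours later, confirm that the reporter has faded, and blot for your own protein. Only when it is depleted can an unchanged nucleoid tell you anything.

Now, what else could affect the nucleoids? Starvation might, so shift protease-free and degron-free strains alongside. The protease itself alters them when expressed from the ADH1 promoter, so put it in place of the PIM1 coding sequence, accepting weaker depletion. Keep a protease-only control too, since mitochondrial DNA levels can move. Then decide about your candidate.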